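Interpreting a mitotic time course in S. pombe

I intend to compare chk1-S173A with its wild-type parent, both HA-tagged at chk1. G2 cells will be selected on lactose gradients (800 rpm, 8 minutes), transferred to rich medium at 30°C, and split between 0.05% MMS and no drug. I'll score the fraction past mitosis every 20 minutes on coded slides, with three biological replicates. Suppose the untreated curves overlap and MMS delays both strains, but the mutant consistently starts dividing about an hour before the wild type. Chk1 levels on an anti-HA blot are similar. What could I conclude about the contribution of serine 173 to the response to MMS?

My first thought is about what the cells experience before they meet the drug. Lactose is there to form a gradient, but it is also an osmolyte that fission yeast cannot use as food, so the cells get a brief osmotic and nutritional shift, along with spinning and washing. That could activate Sty1 stress signalling and alter mitotic timing. Could it produce an hour's difference between strains? It would have to affect one much more than the other, and do so only in MMS, because the untreated curves overlap. The spin is gentle and lasts eight minutes, both strains return to rich medium, and each drug culture has a control from the same gradient. I might expect a small shared lag, but an allele-specific hour is unlikely. The overlap also argues against having selected cells of different ages.

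Next I consider the HA tag, which need not be entirely inert on Chk1. Both strains carry it, though, and the tagged parent still delays division. It could influence the size of the effect, but the substitution remains the difference between them. Similar blot signals also make simple loss of protein unlikely.

Then there is MMS itself, which alkylates proteins and RNA as well as DNA and could slow division independently of Chk1. Both strains receive the same dose, so that doesn't readily explain their separation. It does mean I can't assign all of the mutant's remaining delay to residual Chk1 activity without a chk1 deletion alongside.

I would conclude that serine 173 is needed for the full MMS-induced mitotic delay. S173A shortens that delay by about an hour without appreciably changing unperturbed timing or Chk1 abundance, consistent with a partial checkpoint defect. That does not yet show that the serine is phosphorylated, or whether activation or maintenance is impaired. Following the damage-induced Chk1 mobility shift over time would be a useful next step.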